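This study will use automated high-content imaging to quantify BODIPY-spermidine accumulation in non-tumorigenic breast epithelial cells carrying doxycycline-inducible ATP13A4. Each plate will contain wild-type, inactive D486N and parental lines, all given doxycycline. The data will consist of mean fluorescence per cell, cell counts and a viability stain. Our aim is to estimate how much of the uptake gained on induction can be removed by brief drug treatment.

The primary contrast will be vehicle against the competing substrate methylglyoxal bis(guanylhydrazone), abbreviated MGBG. It will be applied at 10 µM for 30 minutes, followed by 1 µM probe for two hours and a wash.

Benzyl viologen will not define transporter activity. Its ability to inhibit native uptake in some lines does not reliably extend to overexpressed ATP13A4, so it could yield a difference near zero even after strong induction.

For each plate, we will subtract probe-free background and calculate D, the wild-type mean minus the D486N mean. Induced transport will be reported as D(vehicle), and the fraction blocked as 1 − D(MGBG)/D(vehicle). We will not assume complete blockade. Parental and mutant signals should remain essentially steady. If D is large and a drug leaves it unchanged, we will record that drug as ineffective and retain the genetic estimate.

Because existing support comes from a single overexpression background, a pilot will test both compounds. Wells showing toxicity will be flagged. MGBG also inhibits polyamine synthesis and is not ATP13A4-specific, so attribution will rest on the mutant.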